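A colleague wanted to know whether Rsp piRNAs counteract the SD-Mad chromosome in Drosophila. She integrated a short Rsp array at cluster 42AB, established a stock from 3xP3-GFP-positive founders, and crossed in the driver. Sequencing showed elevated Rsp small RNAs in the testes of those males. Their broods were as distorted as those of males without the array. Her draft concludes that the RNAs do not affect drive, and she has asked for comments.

Remove the GFP cassette and repeat the crosses before drawing that conclusion. A strong euchromatic promoter inside a cluster can hide an insert's effect even when its small RNAs are plentiful, perhaps by changing how the transcripts are processed. Neither her libraries nor larger broods can exclude this. Support for such interference is narrow and the mechanism is untested, so the retest is how she will learn whether it applies here.

If loxP sites flank the cassette, she should cross to Cre, recover GFP-negative chromosomes, and breed Cre away. Otherwise she must delete it by editing or remake the allele. PCR should verify both loss of GFP and retention of the array.

She should then assay parental, marked and unmarked chromosomes in a matched background, resting her conclusion on the unmarked one. Each genotype needs small RNA sequencing, including a look at 42AB itself, since an insertion can lower its host's output. An empty, unmarked insertion would control for that.

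She needs at least ten males per genotype. For each, corrected transmission is D/(D + wN), where D and N are driver and non-driver offspring, and w is their ratio from heterozygous mothers, in which sperm killing cannot act.

Next she should raise the RNAs from native Rsp. Kipferl knockout is a candidate, but its effect on testis piRNAs is unsettled. It counts only after replicated sequencing shows a rise in testes of the genotype she scores. It also affects other repeats, so it cannot stand alone.

Finally, she should try further SD haplotypes, checking which deplete Rsp RNAs against a non-driving control with equal repeat copy number. Those that do not may be unresponsive.

Suppression that emerges after excision, backed by the native manipulation, would point to masking. If the unmarked allele raises the RNAs without effect, her negative holds for that dose and those haplotypes.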